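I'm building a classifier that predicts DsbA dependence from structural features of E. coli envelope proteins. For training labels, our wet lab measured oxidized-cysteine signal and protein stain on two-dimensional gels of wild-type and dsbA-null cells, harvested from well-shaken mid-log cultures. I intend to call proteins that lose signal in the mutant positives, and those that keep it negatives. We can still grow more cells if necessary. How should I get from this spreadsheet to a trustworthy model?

Fix the negative class before fitting anything. With plentiful oxygen, some true substrates become oxidized without DsbA quickly enough to keep their signal. Your classifier would learn to reject them, and cross-validation against the same labels would not reveal the error. More flask replicates won't help, so request this experiment.

1. Grow both strains in MOPS-glucose at 37 °C in 15 mL screw-cap tubes that are filled completely and sealed, together with an aerated pair. This step matters most.
2. Start dilute, so that most protein is synthesized once oxygen is scarce. Try OD600 0.01–0.02 without shaking, although that starting point has not been validated. Monitor extra tubes to avoid opening the samples.
3. At OD600 0.4, or before any earlier plateau, uncap and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) TCA. After at least 20 minutes on ice, block free thiols, reduce and label the oxidized ones, and run the gels.
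4. Scale both channels to EF-Tu, GapA, AhpC and GroEL. Avoid whole-gel scaling, because substrates account for much of the label.
5. Compute (wild-type label/stain) / (mutant label/stain) once for tubes and once for flasks.
6. Take proteins reproducibly reaching 1.5 as candidate positives, and confirm their envelope location and conserved cysteine pairs. Use as provisional negatives only those unchanged in both conditions. Review vanished spots by hand, as they may be degraded substrates.

The oxygen effect rests on sparse evidence from a single strain background, so let OmpA decide whether a batch is usable. Expect it to stay oxidized in wild type, lose some label in the shaken mutant and lose much more in the sealed mutant.

Then train, keeping a flag for tube-only positives. Those proteins may manage without DsbA in air, and sealed growth changes metabolism, so state which condition your model predicts.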